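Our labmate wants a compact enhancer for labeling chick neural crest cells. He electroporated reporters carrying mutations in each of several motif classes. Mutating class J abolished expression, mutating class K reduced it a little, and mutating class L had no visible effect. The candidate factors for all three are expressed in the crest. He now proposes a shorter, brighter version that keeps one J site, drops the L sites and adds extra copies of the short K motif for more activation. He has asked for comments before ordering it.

The design depends on roles that these mutants have not established. J sites might be essential because they block repression through K or L. A blocked repressor's sites can look inert or weakly activating when mutated alone. If that describes K, removing J sites and adding K sites could silence the new enhancer. Find out first whether a second mutation revives the blank J mutant.

1. Make JK and JL double mutants in the original fragment. Check every substitution against overlapping predicted and footprinted sites.

2. Run these beside the wild type and singles. Within one staining batch, normalize to a co-electroporated, co-stained reference and score each expression domain separately. Do not scale embryos to their own maxima.

3. Calculate K minus wild type and JK minus J, using the mutants' normalized levels. Repeat for L.

4. Read each pair together. A negligible or slightly negative first value with a clearly positive second means J counters repression through that class, and may activate as well. Two positive values mean ordinary repression. Without rescue, J is a plausible activator, though an untested repressor remains possible. If rescued expression spreads, suspect damage to another repressor's site.

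5. For a rescuing pair, misexpress the candidate repressor on one side, with each of the four reporters present on both sides. Subtract the unexposed normalized peak from the exposed peak, and compare with control embryos by rank test. Start with roughly 10 to 25 per group. Repression should emerge without J sites and disappear in the double. If it survives, it is probably indirect.

6. Redesign accordingly. Remove sites shown to repress, and retest the shortened fragment, because small effects can change with fragment boundaries.

Knocking down the J factor would not help, since both explanations predict lost signal. The evidence behind this concern comes from one fly enhancer, and its frequency is unknown. The two doubles will test whether K or L behaves this way here.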